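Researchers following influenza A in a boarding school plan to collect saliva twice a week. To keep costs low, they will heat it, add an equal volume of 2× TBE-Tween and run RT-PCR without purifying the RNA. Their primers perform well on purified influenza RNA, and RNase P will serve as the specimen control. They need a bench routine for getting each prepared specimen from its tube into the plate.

Debris in heated saliva can interfere with RT-PCR, so the habitual vortex before pipetting may delay Ct values enough to hide infections. After mixing in the buffer, leave each tube upright and untouched for five minutes or longer. Pipette only the supernatant, and wait again if the sediment stirs. A normal RNase P result does not exclude lost viral signal, even in settled specimens. The evidence comes from SARS-CoV-2 and is inconsistent across laboratories, so first test separate donors' negative salivas, spiked with inactivated influenza virus, both vortexed and settled.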